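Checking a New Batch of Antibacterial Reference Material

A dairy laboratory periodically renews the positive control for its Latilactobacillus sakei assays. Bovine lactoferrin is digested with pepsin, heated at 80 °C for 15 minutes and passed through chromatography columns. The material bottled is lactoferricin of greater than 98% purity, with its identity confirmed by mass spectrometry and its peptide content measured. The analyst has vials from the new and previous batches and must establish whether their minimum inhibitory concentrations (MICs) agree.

A routine side-by-side assay is appropriate, and the preparation needs no change. Heat inactivation of pepsin is a concern when the test material is a crude hydrolysate, whose activity may rest on larger fragments or on peptides acting jointly. Such mixtures can be much more potent if digestion is stopped at pH 8.0 without heating. Here the vials contain purified lactoferricin, which tolerates the heat treatment. The other digest components have been removed, so their condition has no bearing on the measurement.

1. Dissolve each batch in the same sterile diluent. Calculate stock concentrations from measured peptide content, because the powder also contains water and counterions.
2. Prepare twofold dilution series of both batches in the same broth, using low-binding plates and a range that brackets the expected MIC.
3. Add an equal, standardised inoculum of L. sakei to the test wells. Include a growth control, a diluent control and uninoculated broth.
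4. Incubate the batches together under the laboratory's established conditions. Accept the run only if the growth and diluent controls grow normally and the uninoculated broth stays clear.
5. Read each MIC as the lowest concentration that meets the laboratory's stated endpoint, applying the same definition to both batches.
6. Repeat on three days with fresh cultures and dilutions, and divide the new batch's MIC by the previous batch's MIC for each run.

Ratios from 0.5 to 2 fall within the normal variation of a twofold dilution assay and support accepting the batch. A persistent difference of fourfold or more calls for a check of stock concentrations and storage history.

Record the result as the MIC of purified lactoferricin against this strain under these conditions. It should not be quoted as the potency of the hydrolysate from which the peptide was isolated.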